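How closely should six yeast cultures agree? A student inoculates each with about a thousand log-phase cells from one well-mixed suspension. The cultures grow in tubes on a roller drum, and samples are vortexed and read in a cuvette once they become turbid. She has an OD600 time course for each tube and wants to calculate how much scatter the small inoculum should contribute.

Optical density tracks cell number when the beam crosses a representative part of the culture. That condition fails in thinly seeded, unshaken microplates, where settled yeast form separate microcolonies and their positions affect the reading. Such plates need a continuous lawn, usually sought by starting near OD600 0.01 in 200 µL.

These cultures are rolled and their samples vortexed, so the beam sees a uniform suspension. Ordinary counting statistics apply.

1. Independently sampled founders follow a Poisson distribution with mean N and standard deviation √N.
2. During exponential growth at rate r, the population is N × e^(rt). The mean and standard deviation are multiplied by the same factor.
3. Blank-corrected OD is proportional to population within the instrument's linear range, so its relative spread from sampling is 1/√N.
4. For N = 1,000, this is about 3%, equivalent to a time shift of log2(1.03), or roughly a twentieth of a doubling.

She can keep her inoculum and use 3% as its contribution. Pipetting and measurement errors add to that.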